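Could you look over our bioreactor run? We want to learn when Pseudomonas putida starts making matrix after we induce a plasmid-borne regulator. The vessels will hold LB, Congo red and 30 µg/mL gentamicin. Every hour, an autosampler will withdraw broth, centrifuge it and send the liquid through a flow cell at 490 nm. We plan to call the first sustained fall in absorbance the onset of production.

Fill the vessels without gentamicin. It can precipitate Congo red, and your sampler will remove that precipitate along with dye bound to matrix. The apparent onset could then be the time at which dye came out of solution. A sterile vessel containing the antibiotic is an unreliable correction, since growing cells may change how much precipitates.

Keep selection in the seed cultures, then harvest them and resuspend in plain LB. Start the regulator and empty-vector strains at the same density. Run dye-free cultures and sterile dye medium alongside, all with inducer and none with gentamicin.

At each time point, subtract the dye-free reading from the sample reading and divide by the sterile dye reading. One minus that ratio is the fraction bound. Adjust for biomass if the growth curves diverge.

The size of the interference is unmeasured, so first pass incubated sterile dye medium through the sampler with and without each additive. Your final recipe should lose no absorbance. Afterward, plate dispersed cultures with and without gentamicin. If many cells have lost the plasmid, shorten the run or integrate the construct.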